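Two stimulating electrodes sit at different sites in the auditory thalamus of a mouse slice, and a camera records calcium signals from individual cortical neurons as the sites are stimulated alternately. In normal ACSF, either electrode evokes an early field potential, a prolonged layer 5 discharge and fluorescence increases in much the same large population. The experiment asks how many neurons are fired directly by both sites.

Each image contains a site's direct targets, D, together with the cells, N, recruited by the recurrent discharge, or UP state. Calcium signals are too slow to separate them. Because both sites ignite the same network, the measured overlap mostly reflects N.

Reducing current isolates D only if D outlasts N as the stimulus weakens. Yet a few excitable neurons can probably start an UP state, so D often dwindles first. This order is only thinly documented, so test a range of currents at each site.

We therefore need to remove N at fixed input. For each electrode, find a current that dependably produces UP states in normal ACSF but none with about 4 mM CaCl₂ and 4.2 mM MgCl₂, without phosphate or sulfate. Require each early field potential to stay unchanged, showing that input is retained. Build both maps in high divalents from at least nine burst-free trials apiece, count the shared cells, and check washout.

Elevated spike thresholds may shrink this overlap. Confirm short, consistent latencies by patching, and exclude antidromic cells using CNQX plus APV.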